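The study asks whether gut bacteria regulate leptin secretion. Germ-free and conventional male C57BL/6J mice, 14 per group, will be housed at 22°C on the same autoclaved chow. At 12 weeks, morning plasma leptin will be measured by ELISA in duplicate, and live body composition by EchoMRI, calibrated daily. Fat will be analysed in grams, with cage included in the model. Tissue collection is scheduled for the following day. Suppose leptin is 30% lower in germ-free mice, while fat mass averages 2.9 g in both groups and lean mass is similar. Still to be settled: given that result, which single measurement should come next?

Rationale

Lower leptin at equal fat mass would suggest that each gram of fat releases less hormone, making secretion from adipose explants the natural follow-up. That step depends on both the leptin difference and the fat equivalence being real. Duplicate assays, fourteen mice per group and a model including cage make assay noise or one unusual cage an unlikely explanation. Leptin also moves with feeding and temperature, but morning sampling, shared chow and housing at 22°C give little reason to pursue those first.

The fat equivalence is less secure. Without bacteria, mucus, undigested fibre and water accumulate in the caecum, which by twelve weeks can weigh several grams, against roughly half a gram in conventional mice. EchoMRI assigns signal from the whole animal to fat, lean and free water by proton relaxation behaviour, without locating it anatomically. Viscous caecal contents are not the material those assignments were designed for, and some could be counted as fat. Daily calibration cannot remove that bias, and analysing grams only avoids the separate problem of an inflated body weight denominator.

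The possible error is large enough to matter. If leptin scales roughly with adiposity, a true fat mass near 2.0 g would explain the entire deficit, requiring about 0.9 g of misassigned signal. Even half that would substantially change the interpretation. Similar lean readings offer no reassurance, since gut contents can enter that figure too and conceal a smaller body. Misclassification is a risk rather than an established fact, but it falls on just one group, and neither leptin transcripts nor explant secretion would establish how much fat those animals carry.

The next measurement should be the summed weight of dissected white fat depots at the following day's collection, using identical anatomical boundaries in both groups. Proportionately lighter germ-free depots would point to reduced adiposity, whereas matching weights would justify studying secretion. Confidence in this priority is high, although the outcome remains open.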